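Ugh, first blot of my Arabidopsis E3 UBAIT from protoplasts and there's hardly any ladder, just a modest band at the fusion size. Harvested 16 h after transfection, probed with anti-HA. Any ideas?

Most likely you have too little fusion to see the ladder yet. Conjugates are a fraction of the total and spread over many sizes, so a modest main band can easily come with almost nothing above it.

Next time, run a nonconjugating ΔGG control alongside and check these:

- Expression may be low. Use about 100 µg of clean plasmid per 200,000 protoplasts, aim for at least 50% transfection with a GFP control, and compare 8 and 16 hours.
- Conjugates may be lost during extraction. Put one pellet straight into hot SDS sample buffer. If that restores the ladder, use denaturing lysis with 20 mM fresh NEM for preps.
- The E3 may be destroying itself and its catch. Try 50 µM MG132 for the last three to four hours. If the fused ubiquitin is wild type, make a K48R version, since lysine 48 may seed chains that send conjugates to the proteasome. This varies by bait, so compare the two ladders.
- The fusion may be inactive. Check that HA is N-terminal and ubiquitin ends in its free diglycine. If expression is strong but the lane matches ΔGG, try a longer flexible linker.

Use a gradient gel and wet transfer, keeping the top of the gel, since large conjugates transfer poorly. An HA pulldown can also reveal a ladder that's invisible in lysate.

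If it's still bare, apply the stimulus your E3 responds to or coexpress a known substrate, since mesophyll cells may lack its targets. For more material, move to N. benthamiana infiltration.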